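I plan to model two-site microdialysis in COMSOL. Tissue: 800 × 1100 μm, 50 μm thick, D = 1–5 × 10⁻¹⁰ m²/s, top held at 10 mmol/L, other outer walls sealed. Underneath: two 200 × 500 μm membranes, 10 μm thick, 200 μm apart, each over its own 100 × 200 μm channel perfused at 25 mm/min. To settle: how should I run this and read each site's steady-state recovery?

Your geometry lets us estimate the answer before meshing. Each channel carries 0.5 μL/min, or about 8 × 10⁻¹² m³/s. Assuming flow along the 500 μm length, contact lasts 1.2 seconds. The tissue's transport resistance, thickness divided by D, is 1–5 × 10⁵ s/m. The membrane adds roughly 0.2–1 × 10⁵ s/m if its diffusivity is similar, and the liquid boundary layer roughly 0.4 × 10⁵ s/m. Over 10⁻⁷ m² of membrane, that gives a clearance of about 1.5–6 × 10⁻¹³ m³/s, or 2–7% of the flow. The perfusate stays far from saturation, and the fixed top concentration prevents the tissue from running out.

Could the two sites compete for solute? With the source only 50 μm above them, depletion decays sideways over a length of 2H/π, about 32 μm, whatever the value of D. Across your 200 μm gap it falls to roughly 0.2% of its edge value, so the sites are effectively independent. The gap would need to shrink to around the tissue thickness to matter.

The outlet will be incompletely mixed, because diffusion across the channel takes roughly ten seconds or more, well beyond the contact time. That just determines how you average it.

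Build it in 3D and solve stationary Laminar Flow in the channels, with a mean inlet speed of 0.417 mm/s and zero outlet pressure. Then solve stationary Transport of Diluted Species everywhere, with convection only in the channels, solute-free Danckwerts inflows and Outflow exits. Set the membrane's effective diffusivity and partitioning explicitly, refine the mesh at its edges and in the adjacent fluid, and sweep tissue D. For each outlet, recovery is the integral of concentration times normal velocity, divided by the flow rate and by 10 mmol/L. Check that outlet solute flow matches membrane uptake. Expect equal recoveries at symmetrically placed sites, roughly 2–8% and rising with D.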